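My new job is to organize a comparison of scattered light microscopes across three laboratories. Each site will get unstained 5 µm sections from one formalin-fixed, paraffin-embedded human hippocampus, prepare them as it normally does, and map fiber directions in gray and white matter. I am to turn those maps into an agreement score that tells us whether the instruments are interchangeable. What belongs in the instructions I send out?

A quick score could blame a microscope for a difference in slide preparation. At least some thin human hippocampal sections show directions in both gray and white matter while waxed, yet only in white matter after xylene. A site that dewaxes could therefore look worse with perfectly good optics. I could circulate stained slides, since staining restores some gray matter directions, but it may not restore them all, and we want unstained performance. I will tell every site to scan with the paraffin still on, shortening the exposure because waxed sections are much brighter.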